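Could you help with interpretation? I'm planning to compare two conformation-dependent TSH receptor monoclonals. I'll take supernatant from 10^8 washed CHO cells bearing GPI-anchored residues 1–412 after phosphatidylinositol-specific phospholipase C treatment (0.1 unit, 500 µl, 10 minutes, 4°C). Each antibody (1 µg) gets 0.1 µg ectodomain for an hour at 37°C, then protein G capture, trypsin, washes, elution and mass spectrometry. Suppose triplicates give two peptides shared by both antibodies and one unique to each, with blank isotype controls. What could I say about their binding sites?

In epitope excision, the antibody binds the folded antigen first, and trypsin then trims away what is exposed. Fragments that remain held through the washes are eluted and identified. Because binding precedes digestion, the method can recover separate pieces of a discontinuous epitope.

That depends on starting with folded ectodomain, so could releasing it from the cells spoil it? It is very unlikely here. Phospholipase C cuts the lipid anchor and leaves the polypeptide intact, and ten minutes at 4°C on washed cells gives stray proteases little opportunity. Any molecules that had lost the epitope would also escape capture by a conformation-dependent antibody, lowering your yield. Reproducible peptides with both monoclonals and none with the isotype controls would mean that enough recognisable receptor was present.

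You could therefore say that the antibodies have overlapping but distinct footprints on the ectodomain. The two shared peptides mark regions retained by both, while each unique peptide marks a region that distinguishes one antibody's binding from the other's. The blank controls argue against simple sticking to IgG or beads, and the triplicates make chance differences in detection unlikely. If each antibody's three peptides lie apart in the sequence but together on the folded receptor, that fits a discontinuous epitope, as you would expect for these antibodies.

Your resolution is the tryptic peptide, which usually contains more residues than actually touch the antibody. The two could thus contact the same residues or neighbouring ones within a shared segment. I would report the four peptides by residue range, map them onto the ectodomain structure, and describe the sites as partly overlapping at peptide resolution. To identify individual contacts, substitute exposed residues in those segments. Contact changes in the shared peptides may affect both antibodies, whereas those in a unique peptide should mainly affect one.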